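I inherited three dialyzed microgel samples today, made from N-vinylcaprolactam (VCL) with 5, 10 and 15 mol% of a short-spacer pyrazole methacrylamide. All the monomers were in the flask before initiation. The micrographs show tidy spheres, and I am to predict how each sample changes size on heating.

I cannot assume that the faster comonomer acquired a VCL shell. It can shut VCL out, so my 15 mol% spheres may be nearly pure comonomer and not shrink at all. The others are probably enriched too. I will quantify pyrazole in weighed, dried samples by proton NMR against an internal standard, estimate VCL from the remaining mass, and compare sizes at 20 and 50 °C. If VCL is missing, I will switch to a long-spacer methacrylate, or reduce enrichment by adding comonomer about three minutes after initiation.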